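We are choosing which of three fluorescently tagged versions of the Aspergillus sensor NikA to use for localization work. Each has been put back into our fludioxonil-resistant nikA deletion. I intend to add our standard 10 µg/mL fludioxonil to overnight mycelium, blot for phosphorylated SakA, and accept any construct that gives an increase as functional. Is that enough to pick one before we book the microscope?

The usual single-dose rescue test can pass a dead construct, because excess fludioxonil can activate SakA without NikA, even in resistant cells. First find the concentration that cuts wild-type growth by 90%. If it is near 0.1 µg/mL, your standard is a hundredfold higher, where partial bypass is plausible. Test wild type and the plain deletion with vehicle and 1, 10 and 100 times your value, since the boundary depends on culture conditions. Then compare constructs at the lowest dose that clearly activates wild type while leaving the deletion at its own baseline.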